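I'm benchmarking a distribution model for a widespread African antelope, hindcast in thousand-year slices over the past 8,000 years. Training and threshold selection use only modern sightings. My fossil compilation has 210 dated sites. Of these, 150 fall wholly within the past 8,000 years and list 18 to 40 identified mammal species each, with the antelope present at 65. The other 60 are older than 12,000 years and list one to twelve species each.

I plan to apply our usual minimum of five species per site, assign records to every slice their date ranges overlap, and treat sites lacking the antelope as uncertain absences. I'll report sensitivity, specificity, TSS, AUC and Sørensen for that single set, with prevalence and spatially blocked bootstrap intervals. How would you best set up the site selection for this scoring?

Your dates do most of the selecting. The 60 sites older than 12,000 years have no hindcast slice to be compared with, so they cannot enter the scoring however many species they list. The other 150 lie wholly inside the modeled period, which leaves no borderline ages to adjudicate.

A richness cutoff can matter in this kind of benchmark, because a short faunal list may omit an animal that was present, and a correct prediction then gets scored as a false positive. Could the choice of five be shaping your scores? The poorest eligible site has 18 species, so any minimum up to 18 selects exactly the same sites. All the sparse lists belong to the group already excluded by age. Repeating the analysis at cutoffs of three, ten or fifteen would reproduce the same numbers, while going above 18 would discard well-sampled sites without a clear reason.

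Even a rich assemblage can miss a species through preservation or hunters' preferences, so specificity may be somewhat understated. Calling those absences uncertain is the appropriate qualification. With 65 presences and 85 absences, a site prevalence of about 43%, neither class is too thin to score, and reporting prevalence lets readers interpret Sørensen. The fossils also play no part in training or choosing the threshold, so they cannot flatter the model by that route.

Assigning a site to several slices does create records that are not independent, and it gives loosely dated sites more weight. However, those records share a location, so your spatial blocks will resample them together instead of treating them as fresh evidence. Broad dates still blur the timing, which limits how finely you can interpret the result, but a different species minimum would not sharpen it.

I would go ahead with the single set of 150 sites as planned. In the methods, say that 60 were excluded by age and that the five-species minimum removed no others. I am confident about that selection, whatever the model's scores turn out to be.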